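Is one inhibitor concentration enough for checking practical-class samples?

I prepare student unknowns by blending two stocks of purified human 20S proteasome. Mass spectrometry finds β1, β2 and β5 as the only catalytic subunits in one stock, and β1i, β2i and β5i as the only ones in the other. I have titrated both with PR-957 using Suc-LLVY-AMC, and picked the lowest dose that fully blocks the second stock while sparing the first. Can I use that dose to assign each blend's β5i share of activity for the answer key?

Best answer: Yes, that dose is suitable.

Calibrating on immunoproteasome causes trouble when a sample also contains the β1–β2–β5i intermediate, as liver, kidney and small bowel preparations can. That subtype appears to need more PR-957, so some of its activity survives a minimal dose and is wrongly credited to constitutive β5.

Your mass spectrometry rules this out. The stock containing β5i has no β1 or β2, and the other stock has no β5i. Assembled 20S particles do not trade catalytic subunits when you blend them. Each unknown therefore holds only the two subtypes you have already titrated.

Go ahead with the same enzyme concentration and pre-incubation that you used for the titrations. For each blend and both stocks, calculate inhibition as I = 1 − treated rate/vehicle rate. The β5i share is then (I_blend − I_standard)/(I_immuno − I_standard). With complete blockade of one stock and no effect on the other, this is just I_blend. Label the answers as shares of activity, since equal numbers of the two particles need not cleave the substrate equally fast.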